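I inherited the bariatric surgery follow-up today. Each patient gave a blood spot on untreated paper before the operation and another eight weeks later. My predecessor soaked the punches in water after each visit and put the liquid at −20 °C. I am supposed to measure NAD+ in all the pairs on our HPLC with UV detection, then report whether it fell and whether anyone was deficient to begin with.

My first instinct is that old samples give minimum values. That holds for losses on the paper, but NAD+ in frozen water extracts can increase, sometimes well over twofold, probably because enzymes survive drying. The change happens in the tube, so UV detection will see it just as mass spectrometry would.

My baseline tubes are also eight weeks older than their partners. If they have gained more, I could report a postoperative fall that never happened while overlooking patients who started low. Neither fresh calibrators nor solvent added today would fix that.

I will look for spare spots with validated storage. Without those, I must mark the baselines as unreliable and start with new patients. I will refrigerate their cards, elute promptly and mix one part eluate with two parts acetonitrile before freezing, checking that my chromatography tolerates the solvent.

Little is known about how fast the increase develops, or whether −80 °C stops it. I will measure split extracts from several people fresh and after my longest delay, allowing 15% change either way.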